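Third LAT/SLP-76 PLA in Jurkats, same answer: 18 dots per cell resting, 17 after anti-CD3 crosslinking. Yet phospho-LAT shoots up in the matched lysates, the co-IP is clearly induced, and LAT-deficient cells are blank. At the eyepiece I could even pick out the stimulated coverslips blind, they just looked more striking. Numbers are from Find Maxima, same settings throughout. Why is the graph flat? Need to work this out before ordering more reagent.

Most likely the spots are growing, and Find Maxima records no size. Stimulation gathers LAT and SLP-76 into microclusters, where PLA products, each up to a micron across, may merge. Your eye would see bigger, brighter spots while the count stays flat. Whether clustering changes size, number or both varies between labs, so check in your cells.

Hold the order and work through your existing material:

1. Compare a few raw images with the maxima overlaid. Single marks on large or lumpy spots in stimulated cells would support merging.
2. Check for saturated pixels, since a clipped cluster becomes one plateau. If present, reimage at settings chosen on the brightest stimulated sample.
3. Measure each cell's mean spot area with Analyze Particles, using one threshold per experiment that excludes background in the LAT-deficient cells but keeps resting dots. Skip watershed, circularity filters and tight size limits, which split or discard enlarged spots.
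4. Measure background-subtracted integrated PLA intensity per cell on sum projections. Treat area and intensity as relative indices, not numbers of complexes.

If both rise in all three experiments and survive modest threshold changes, counting was hiding your induction. If total intensity stays flat but the signal gathers into patches or a cap, you were seeing redistribution, so score that instead. If you only captured single planes, take full stacks, as a cap is easily missed.

Before another run, choose the readout that most reproducibly separates resting from stimulated cells. If you need sparser, smaller dots, dilute the primaries and shorten amplification equally across samples, and fix at one to two minutes, before the clusters coalesce.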